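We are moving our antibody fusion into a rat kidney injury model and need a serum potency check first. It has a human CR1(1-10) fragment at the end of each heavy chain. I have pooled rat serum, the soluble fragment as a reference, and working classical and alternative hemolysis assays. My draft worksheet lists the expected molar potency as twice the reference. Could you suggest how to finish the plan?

Your two CR1 units share one antibody, so they may bind neighboring C3b molecules together. In human serum, such fusions are about 6 to 12 times as potent as the monomer in the alternative pathway, but only about twice as potent in the classical pathway. A single target of two could pass material that has lost bivalency. Those figures may not transfer to rats. Using verified fusion, measure monomer IC50 divided by fusion IC50 for each pathway, in molar units on one plate with matched rat serum. Set two separate targets from independent repeats.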